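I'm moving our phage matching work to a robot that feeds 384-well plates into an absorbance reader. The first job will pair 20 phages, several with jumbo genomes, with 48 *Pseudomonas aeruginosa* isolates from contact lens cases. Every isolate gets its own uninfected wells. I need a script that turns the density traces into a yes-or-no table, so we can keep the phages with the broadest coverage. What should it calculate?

Most people would start by having the script detect stationary phase in the controls and compute a virulence index up to there. However, certain *P. aeruginosa* jumbo phages lyse cultures only later, so that script could reject some of your broadest candidates. Smaller wells give you no reason to assume otherwise.

Schedule triplicate wells for a whole day, read at quarter-hour intervals, starting at about 0.1 phage per cell. Have the script calculate R(t), the infected area up to time t divided by the uninfected area up to t. Enter "yes" when R(24 h) is under 0.8, treating that threshold as a working convention with no guarantee of better accuracy. Put the first crossing of 0.8 in a separate speed column, and flag dips followed by regrowth for inspection. Since the format is new, also output R at the plateau.

Check the table by spotting dilution series for single plaques. Use 0.3% top agar for jumbos, since 0.5% can conceal their plaques, and label hits without plaques as unconfirmed.

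If some pairs repeatedly pass only at the later endpoint, choose your phages from the 24-hour table.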